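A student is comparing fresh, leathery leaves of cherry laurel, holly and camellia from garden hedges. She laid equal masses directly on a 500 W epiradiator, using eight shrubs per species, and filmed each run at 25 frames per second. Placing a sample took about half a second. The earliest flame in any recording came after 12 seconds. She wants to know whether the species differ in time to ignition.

A leaf flames once it has absorbed enough heat to dry and release combustible gases. Call the energy needed per unit area E and the net heat flux q. The delay is then roughly t = E/q, and two species differ by (E₁ − E₂)/q.

For fine grass blades, E is small. Contact with a 500 W disc can make q so large that ignition happens during placement, erasing any difference. Such leaves need gentler heating on a raised mesh.

Here, the shortest delay is 12 seconds. That is 12 × 25 = 300 frames, and 12/0.5 = 24 times the placement time. These thick, moist leaves take long enough to time on the disc itself, so the recordings can be analysed as usual.

1. Divide the frame count from placement to first flame by 25.
2. Average any repeat runs within each shrub.
3. Compare species by one-way analysis of variance, taking logarithms if spread increases with the mean.
4. Report differences with confidence intervals.

The conclusions apply to leaves at their moisture content on collection.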